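Anyone screening new RNA polymerases would expect the mildly alkaline buffer of the standard T7 enzyme to give a fair contest. Some candidates, however, peak sharply in mild acid, and are discarded as feeble. Identical treatment favours whatever lies nearest the inherited setting. Users of our facility meet that problem in requests like this one.

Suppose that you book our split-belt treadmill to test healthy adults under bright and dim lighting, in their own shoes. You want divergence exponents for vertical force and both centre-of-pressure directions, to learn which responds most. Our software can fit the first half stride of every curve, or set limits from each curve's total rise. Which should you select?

The half stride is your T7 buffer, and the channels are your enzymes. It suits vertical force, but sees only the beginning of divergence in centre of pressure, so you could dismiss a responsive channel after examining a fraction of its rise. Unlike an enzyme screen, though, the aim is to cover comparable phases, and the largest value isn't necessarily the best.

We suggest the second option. Expect the vertical curve to bend at 0.5–0.75 stride and the mediolateral at 1.5–2 strides. The anteroposterior bends last, even though that signal repeats every step. Compute each curve until it flattens, subtract its initial value, and fit between 10% and 90% of the maximum. Inspect the fitted lines, and export the conventional slopes too for comparison with published work.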